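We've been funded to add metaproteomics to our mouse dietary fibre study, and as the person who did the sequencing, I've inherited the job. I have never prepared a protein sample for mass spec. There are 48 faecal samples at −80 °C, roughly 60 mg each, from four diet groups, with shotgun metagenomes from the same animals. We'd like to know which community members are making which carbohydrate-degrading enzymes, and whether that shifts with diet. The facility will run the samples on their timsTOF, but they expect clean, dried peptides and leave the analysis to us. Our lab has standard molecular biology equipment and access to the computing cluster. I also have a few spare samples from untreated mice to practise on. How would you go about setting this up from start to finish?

I'd use bead beating, S-Trap digestion and a database built from your metagenomes. Take three spares through to a facility test run first, then process the 48 in batches balanced for diet and cage, each with a blank.

Homogenise 20 to 30 mg in 500 µL of 5% SDS, 50 mM TEAB. Using whole faeces retains secreted enzymes. Beat with 0.1 mm beads for five 45-second rounds, heat at 95 °C for ten minutes, spin hard and measure protein by BCA.

Take 50 µg through the S-Trap micro protocol, which covers reduction, alkylation and washing, and digest overnight with 1:20 trypsin. Desalt on C18 and dry in the facility's vacuum concentrator. Use LC-MS grade solvents and low-binding tubes. If pilot peptides remain brown, add an acetone precipitation before the S-Trap.

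Request randomised diaPASEF runs, with a pooled sample every eight injections. Combine your predicted proteins into one nonredundant catalogue, add mouse, dietary and contaminant sequences, and search in DIA-NN at 1% FDR. If that proves too large, narrow it using data-dependent runs of a fractionated pool.

Annotate enzymes with dbCAN and assign producers through your genome bins, claiming species only where peptides are unique. Test diet effects in limma, accounting for cage. Compare each enzyme with its producer's total protein signal too, to separate induction from that organism simply becoming commoner.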